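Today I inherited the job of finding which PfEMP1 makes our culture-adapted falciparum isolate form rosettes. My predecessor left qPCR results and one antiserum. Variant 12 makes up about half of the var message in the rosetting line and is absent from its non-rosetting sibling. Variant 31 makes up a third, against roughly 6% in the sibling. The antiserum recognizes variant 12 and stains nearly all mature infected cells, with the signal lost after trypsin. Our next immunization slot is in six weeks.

Variant 12 looks convincing, but nothing here tests what it does. If these cells also display 31, a passenger would give exactly this evidence, and 31's trace in the sibling does not rule it out. Such co-display rests on very few cultured lines, so I'll check by two-color staining. Meanwhile, one extra construct is cheaper than immunizing again. I'll make both NTS-DBLα proteins now, use the slot for both, and test erythrocyte binding and rosette disruption side by side with negative controls. I'll name the adhesin only when both assays agree with staining.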